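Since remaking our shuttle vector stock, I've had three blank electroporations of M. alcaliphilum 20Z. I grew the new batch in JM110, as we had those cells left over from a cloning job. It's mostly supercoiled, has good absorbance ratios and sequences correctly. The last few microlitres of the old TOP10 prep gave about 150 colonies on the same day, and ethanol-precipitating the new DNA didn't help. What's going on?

The switch to JM110 is the likeliest cause. It lacks Dam and Dcm methylation, whereas TOP10 has both, and plasmid without Dcm methylation can fail completely in M. alcaliphilum. The marks may shield sites from a 20Z restriction enzyme, although that mechanism is unproven. Methylation differences wouldn't show in your quality checks or be fixed by precipitation, and the old prep's success clears your cells and settings.

I would work through it this way:

1. Transform about 1 ng of the new plasmid into TOP10 or DH10B and prep it by your original method. It will be methylated as it replicates, so no recloning is needed. Avoid INV110, which also lacks both marks, and B strains such as BL21, which naturally lack Dcm. Electroporate equal amounts of this and the JM110 prep side by side, with a no-DNA control. Recovery with the remade DNA implicates the host.
2. Meanwhile, check for nuclease carryover, since JM110 is also endA positive. Incubate some DNA in restriction buffer without enzyme for an hour at 37 °C and run it beside an untreated sample. Smearing indicates nuclease, which moving to TOP10 also fixes.
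3. If the fresh TOP10 prep fails too, check its concentration by fluorescence or on a gel, as RNA can inflate absorbance readings, and compare your kit and elution buffer with those used originally.

Should you still get nothing, conjugation from S17-1 is well established for 20Z, provided your vector has an oriT, but allow four to five weeks. Keep those 150 colonies if this is the strain you need, and freeze a glycerol stock of the new TOP10 clone.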